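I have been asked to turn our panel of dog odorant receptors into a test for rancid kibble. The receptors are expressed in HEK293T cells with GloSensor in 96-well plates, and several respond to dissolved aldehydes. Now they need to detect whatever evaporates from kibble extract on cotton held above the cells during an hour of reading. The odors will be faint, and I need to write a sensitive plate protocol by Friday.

The natural first move is to aspirate nearly everything, so that scarce vapor arrives sooner and is diluted less. But that assumes the cells and reporter are unaffected. Going from 50 to 20 µL could cost me roughly two thirds of the peak. Drying, osmotic stress and loss of substrate are all possible reasons, though I cannot say which matters.

I will therefore load for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent and leave 50 µL everywhere. Fresh and rancid samples must sit over equal volumes, or I could mistake pipetting for spoilage.

That starting point has narrow support, so I will try 20 to 70 µL in 10 µL steps, provided the cotton stays clear. At each time point I will calculate 100 × (stimulated − unstimulated at that volume) / (peak difference at 50 µL), then compare peaks across three independent runs. Parallel wells will get forskolin directly, at one final concentration. If those also fade at low volume, I will suspect the cells or reporter.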